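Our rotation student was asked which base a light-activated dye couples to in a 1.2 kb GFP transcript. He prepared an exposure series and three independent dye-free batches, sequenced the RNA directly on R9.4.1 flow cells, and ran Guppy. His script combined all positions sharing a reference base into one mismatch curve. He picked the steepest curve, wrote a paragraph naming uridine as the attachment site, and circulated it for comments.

The base he names is the one this pore and caller already get wrong most often. Modified U can give a steep U curve, but so can modified C, so his figure establishes only a response to exposure. Removing the dye-free baseline would leave the slopes unchanged.

He can reanalyze the existing reads. Every site needs its own value of mismatches / (matches + mismatches), minus its mean in the dye-free batches. Variation among those batches should determine acceptable coverage and noise. After sorting, he should compare the base composition of the highest 5%, around 60 sites, with the lowest 5% and the complete transcript. If uridine is the target, it should be enriched at the high end. Enrichment of cytidine there would favor C despite the curves.

Either finding must withstand changed cutoffs and be absent between dye-free batches. Rising indels and sizable dwell shifts in five-base windows around the candidate would strengthen it. Performance with this dye is unknown, so the assignment should remain provisional until he has checked known standards.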